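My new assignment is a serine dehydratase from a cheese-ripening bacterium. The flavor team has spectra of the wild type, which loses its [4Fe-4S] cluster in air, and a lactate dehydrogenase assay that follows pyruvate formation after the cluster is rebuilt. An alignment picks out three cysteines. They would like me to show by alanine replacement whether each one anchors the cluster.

I need to see these proteins before I rebuild their clusters. With plenty of iron and sulfide and no oxygen, two remaining cysteines may be enough, so a true ligand variant could regain normal color and lose only about a third of its rate.

I'll prepare the singles, every double and the triple, keeping their time in air equal, and take spectra at once. Dividing each A410/A280 by the wild-type value estimates relative occupancy. After identical reconstitution and desalting, I'll rescan at matched concentrations. Rates will come from equal protein loads within the coupled assay's linear range, replicated well enough to detect a 30% loss.

The persuasive pattern would be poor initial occupancy in the singles and activity that falls further with each cysteine removed. The reconstituted triple is my best candidate for a negative control. I'll verify folding, and establish cluster type with EPR and iron and sulfide measurements.

This expectation rests on very few proteins, and a dehydratase may well be inactivated by one substitution. The series will reveal that too.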